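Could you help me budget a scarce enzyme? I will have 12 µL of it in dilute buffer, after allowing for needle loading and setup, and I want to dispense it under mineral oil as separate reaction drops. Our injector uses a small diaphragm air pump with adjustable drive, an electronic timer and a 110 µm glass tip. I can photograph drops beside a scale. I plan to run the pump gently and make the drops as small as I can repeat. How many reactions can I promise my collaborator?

The gentle pump setting is what limits your reaction count. On this kind of injector, reduced pressure needs longer pulses to eject stably, which roughly doubles the smallest repeatable drop. Full drive with pulses of 10 ms or less gives about 25 nL. Your 12 µL therefore represents roughly 480 reactions at full drive, against roughly 240 at low drive.

Those volumes come from one pump design, so measure yours before promising anything. Load the needle with matching buffer and begin at maximum pressure and 10 ms. Photograph replicate drops, and convert the diameters of round, unbroken ones using V = πd³/6. Vary the duration to find the shortest pulse that ejects reliably, then repeat the search at a lower pressure. Expect a standard deviation near 15% of the volume either way, since gentler pumping does not improve scatter.

Take the setting with the smaller stable drop, which should be full drive, and recalibrate with the enzyme solution loaded. Divide 12,000 nL by that mean volume to get the count for your collaborator.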